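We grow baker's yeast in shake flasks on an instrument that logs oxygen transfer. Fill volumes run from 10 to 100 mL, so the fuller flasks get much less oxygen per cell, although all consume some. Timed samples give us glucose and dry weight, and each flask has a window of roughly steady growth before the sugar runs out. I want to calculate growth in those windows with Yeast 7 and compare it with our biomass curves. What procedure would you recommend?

Your fuller flasks will probably have high glucose-to-oxygen uptake ratios, where Yeast 7 overpredicts growth even with both uptakes specified. The optimizer exploits a loop through r_1117, an unsupported mitochondrial aspartate transport reaction, probably gaining energy without respiration. The fault lies in the network, so it affects flasks as much as bioreactors. Closing that reaction is the essential step.

1. Divide each window's volumetric glucose and oxygen consumption rates by its mean biomass concentration to get mmol per gram dry weight per hour. Take measured growth from the slope of the natural logarithm of biomass against time.

2. Fix glucose exchange, r_1714, and oxygen exchange, r_1992, at the negatives of those rates. Glucose alone would give a linear growth response and miss the shift to fermentation.

3. Maximize growth for each flask and keep the answers for reference.

4. Apply `model.reactions.get_by_id("r_1117").bounds = (0, 0)` at every fill volume and maximize again. Leave the genuine aspartate-glutamate exchanger open.

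5. Plot predicted minus measured growth against the uptake ratio for both versions. Expect less excess at high ratios and little change where agreement was already good.

6. If an excess persists, select the worst flask, hold growth at its computed optimum, and minimize total absolute flux with `cobra.flux_analysis.pfba(model)`. Look for internal fluxes far above sugar uptake and for unusually large exchanges. Minimization removes idle cycles, so surviving loops probably support growth.

7. Compare each reaction in such a loop with its protein's documented function. Close unsupported reactions one at a time, recalculating all flasks after each.

8. Only then consider tuning ATP maintenance or rescaling, neither of which removes a loop. Judge slope and residuals alongside correlation, which ignores errors of scale.

Do not assume this carries over to oxygen-free flasks. The correction is untested there, and the model may not grow anaerobically on minimal medium.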